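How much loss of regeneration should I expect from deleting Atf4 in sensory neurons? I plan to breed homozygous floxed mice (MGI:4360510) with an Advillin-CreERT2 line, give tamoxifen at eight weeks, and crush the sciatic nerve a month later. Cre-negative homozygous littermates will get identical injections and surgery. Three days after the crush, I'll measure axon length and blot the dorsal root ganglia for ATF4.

**Best answer**

People will warn you about tamoxifen affecting nerves, but both groups receive it, so it is balanced.

Less obvious is that your "normal" group has undergone an intervention of its own, with no untouched group to check it against. When that intervention pushes in the treatment's direction, the measured effect falls short of the real one. Psychologists meet this when inducing feelings of detachment. A nature video watched alone in dim light looks like a neutral control, yet it raises detachment too, so the induction seems weaker.

Your equivalent of the video is the inserted DNA, which both groups carry in every cell. Any expression it costs is missing before tamoxifen, so you risk concluding that regeneration doesn't need ATF4 without ever examining a mouse that has it.

How much an insertion costs must be measured, and for MGI:4360510 the answer is known, although from limited evidence. Its cassette disrupts the first splice donor, and injured sensory ganglia from homozygotes fail to induce ATF4 with or without Cre. Expect blank lanes in both groups and no difference attributable to deletion.

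Treat your stock as null unless it proves otherwise. Sequence the insertion junctions, intercross heterozygotes without Cre, and blot injured ganglia from homozygotes beside injured wild-type littermates. Confirm the injury response with an ATF4-independent marker, and troubleshoot the assay if the wild types are blank too. If only the homozygotes are blank, use another validated allele or neuron-targeted knockdown.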